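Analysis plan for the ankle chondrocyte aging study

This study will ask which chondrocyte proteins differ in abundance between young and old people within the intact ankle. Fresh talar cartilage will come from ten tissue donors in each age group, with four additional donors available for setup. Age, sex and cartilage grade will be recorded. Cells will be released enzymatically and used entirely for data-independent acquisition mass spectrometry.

Fragments will enter 0.1% paraformaldehyde immediately after dissection and remain there for 2 hours at 4°C. This step is essential because viable cells respond to isolation, including by lowering FOXO1 and FOXO3, which could distort an age comparison. Brief digestion under translation inhibition is unsuitable because protein turnover would continue without replacement.

PBS-washed tissue will receive 0.1% pronase for 1 hour and then 0.1% type I collagenase overnight, agitated at 37°C. Strained, washed cells will undergo SDS extraction and S-Trap digestion. We anticipate approximately 7,000 quantified proteins.

Each setup specimen will be halved, with one portion fixed before cell release and one after. Paired tests on log2 intensities will require a 1.5-fold difference and Benjamini-Hochberg adjusted P below 0.05. We will proceed if the portions fixed first retain BNIP3 and CDKN1C and show markedly less HMOX1, NOS2 and MMP3. Failure will prompt earlier fixation and finer mincing.

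Age groups will then be compared with adjustment for sex and grade. Abundances will be reported as approximately native, since equivalence to undigested tissue is unestablished.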